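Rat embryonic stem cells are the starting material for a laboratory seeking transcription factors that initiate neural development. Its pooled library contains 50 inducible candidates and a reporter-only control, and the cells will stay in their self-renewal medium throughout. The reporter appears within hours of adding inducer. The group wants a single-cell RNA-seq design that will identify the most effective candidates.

Schedule the first harvest early, provisionally 24 hours after induction. That figure comes from limited evidence in mouse cells in serum/LIF, so rat cells in their own medium need calibration.

To see why early collection matters, let a factor shift expression by s(t) and contribute n(t) sequenced cells. With plentiful controls, its detectability grows roughly as s(t) × √n(t). If differentiation slows division and increases death, producing a net growth deficit Δr, then n(t) is approximately n(0) × exp(−Δr × t). Detectability therefore scales as s(t) × exp(−Δr × t/2).

For a handicap of one doubling per day, postponing collection from day 1 to day 3 quarters the cell number, so the shift must double merely to break even. Potent factors in mouse cells already produce large shifts within a day, and no shift helps once the cells are gone.

Calibrate by inducing strong and weak candidates separately and examining markers, counts, and death at 12, 24, 48, and 72 hours. Use the earliest unmistakable response. Add a harvest near 72 hours for slower candidates, retaining every early hit.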